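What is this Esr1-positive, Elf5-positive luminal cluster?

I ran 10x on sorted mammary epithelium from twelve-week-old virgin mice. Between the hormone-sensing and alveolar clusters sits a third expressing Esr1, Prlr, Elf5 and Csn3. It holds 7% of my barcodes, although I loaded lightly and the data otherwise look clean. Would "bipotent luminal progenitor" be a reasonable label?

Suspect doublets first. Light loading reduces chance encounters, but luminal neighbors can arrive still attached, even after sorting, and estimated rates can reach roughly 30%.

Within each sample, average the two parents' mean normalized profiles. Does your cluster match that synthetic pair at a correlation of 0.99 or more, beating either parent? If it also has more UMIs and genes than both, lacks unique markers (including proliferation genes), and attracts DoubletFinder calls at a 20% expected rate, remove it as putative doublets. Otherwise, confirm co-expression in situ before proposing an intermediate.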